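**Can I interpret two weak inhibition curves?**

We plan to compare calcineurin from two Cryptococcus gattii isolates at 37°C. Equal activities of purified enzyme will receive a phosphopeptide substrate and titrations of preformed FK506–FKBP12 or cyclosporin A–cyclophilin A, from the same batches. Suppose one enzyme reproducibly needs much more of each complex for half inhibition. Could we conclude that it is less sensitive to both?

**Best answer**

This resembles the situation in which two probes agree because neither reaches its target. In living fungi, both drugs can give a weak response although deleting calcineurin is quite damaging. The suspected reasons are poor uptake, efflux or scarce binding protein.

All of those require a cell that controls how much complex meets the enzyme. You are pipetting ready-made complexes onto purified protein, so both enzymes receive the same exposure.

Yes, you could draw that conclusion. Measure initial rates, normalise each enzyme to its uninhibited control, and fit the curves. Report the half-inhibitory concentrations, with confidence intervals, as a difference in enzyme sensitivity under your assay conditions.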